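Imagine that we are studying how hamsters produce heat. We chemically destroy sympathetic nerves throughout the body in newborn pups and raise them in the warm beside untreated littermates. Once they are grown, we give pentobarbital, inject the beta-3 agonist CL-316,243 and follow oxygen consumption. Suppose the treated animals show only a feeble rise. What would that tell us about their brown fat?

Most people would start by blaming the fat. Yet warm-reared mice with genetic, body-wide sympathetic loss can respond feebly under pentobarbital while their brown fat tests normal. Much of their deficit depends on anesthesia, though we don't know why.

For hamsters that is a risk, so test both groups awake and anesthetized, in balanced order with a washout, matching dose, handling, temperature and time windows. If anesthesia widens the gap, use the awake readings. Then give CL to isolated brown adipocytes, and call them defective only if their respiration also responds poorly.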